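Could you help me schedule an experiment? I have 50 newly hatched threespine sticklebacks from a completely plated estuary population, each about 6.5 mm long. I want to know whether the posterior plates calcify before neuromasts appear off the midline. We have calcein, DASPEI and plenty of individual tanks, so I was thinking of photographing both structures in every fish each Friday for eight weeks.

Divide the fish first. DASPEI is reported to become unreliable when repeated, so your Friday series could mistake missed neuromasts for delayed development. Keep ten fish individually for weekly plate imaging with calcein alone. Each week, take five unused fish, give 0.2% calcein for 10 minutes and, a day later, 0.025% DASPEI for 15 minutes. Rinse, image and retire them, then order their neuromast patterns by plate count. Not every lab sees this problem, so check by restaining some retired fish throughout, separately from your dataset, alongside stage-matched first-timers.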